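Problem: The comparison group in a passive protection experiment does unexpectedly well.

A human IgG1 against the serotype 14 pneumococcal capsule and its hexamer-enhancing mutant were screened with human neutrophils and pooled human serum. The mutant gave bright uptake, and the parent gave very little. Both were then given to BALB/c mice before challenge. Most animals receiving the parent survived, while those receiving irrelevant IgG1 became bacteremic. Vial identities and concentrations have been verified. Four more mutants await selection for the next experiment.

Likely cause: The screen used human complement, but the animals supplied their own. Wild-type IgG1 can be much more active in mouse serum than its human curve suggests. A mutant's apparent lead of tens of fold may amount to only a few fold in mice.

Remedy: Put the recipient's serum into the selection assay.

1. Prepare 2.5% BALB/c serum. Although mouse complement is reputedly weak, this amount can support uptake by human neutrophils. Increase it only if a positive control barely clears background.
2. Alongside it, prepare 2.5% pooled human serum depleted of IgG and IgM.
3. Verify equal binding, then dilute the parent and all mutants twofold from about 8 µg/mL.
4. Give each serum its own controls: no antibody, irrelevant IgG1, and every candidate in serum heated at 56°C for 30 minutes. Complement-dependent uptake should disappear with heating.
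5. Opsonize fluorescent bacteria, ideally the challenge strain, for 20 minutes at 37°C. Add one neutrophil per ten bacteria, shake for 30 minutes, and fix. Verify internalization by confocal microscopy.
6. Plot raw mean neutrophil fluorescence, because scaling to the parent conceals its change between sera. Within each serum, divide the parent concentration by the mutant concentration giving equal uptake. State a lower bound if the parent falls short.
7. Select for mice from the mouse curves, preferring mutants active in both sera. Confirm finalists in 5% normal human serum to judge clinical promise.

Verification: Dose the parent at the mutant's dose and about three times higher, keeping irrelevant IgG1 as the negative control. Follow bacteremia and survival, since 24-hour lung counts may miss differences. Analyze each sex separately, as males may be less protected.

Limits: Expect a narrower gap with the mutant still ahead. The evidence covers very few antibodies, and mouse serum is not a validated predictor of protective dose, so the animal check is necessary.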